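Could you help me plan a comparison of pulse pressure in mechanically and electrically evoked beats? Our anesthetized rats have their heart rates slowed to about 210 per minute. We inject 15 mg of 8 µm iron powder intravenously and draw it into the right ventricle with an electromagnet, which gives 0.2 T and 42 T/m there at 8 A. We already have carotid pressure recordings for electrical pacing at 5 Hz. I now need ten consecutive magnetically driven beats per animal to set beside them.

Getting those ten beats depends on turning the magnet completely off for most of each cycle. Leaving some current on to conserve powder keeps it in the ventricle but nearly eliminates capture. The particles apparently need to loosen before they can strike the wall again, although that mechanism is inferred.

Collect at a steady 8 A throughout injection and for another 30–60 seconds. Then apply square pulses of 16 A for 40 ms, separated by 160 ms at 0 A. Use a low-coercivity core, and confirm with a current probe that each pulse falls to zero within about 20 ms.

Start recording before you pulse, because capture will probably last only several seconds, or up to about twenty. Accept that limit, which likely reflects washout. Ten beats take just two seconds.

Identify captured beats by pressure upstrokes locked to the pulses, since the coil distorts the ECG. Average systolic minus diastolic pressure over the first run of ten, and compare it with the equivalent beats after electrical pacing begins in the same rat.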